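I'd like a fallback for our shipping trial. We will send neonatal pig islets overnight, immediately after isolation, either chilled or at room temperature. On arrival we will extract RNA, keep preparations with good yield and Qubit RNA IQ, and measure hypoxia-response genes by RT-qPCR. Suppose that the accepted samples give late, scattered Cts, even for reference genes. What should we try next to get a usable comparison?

I would go back to the step that accepted them. It judges fitness through an indirect signal, and such signals can linger in material that no longer works. Everything downstream then gets blamed, while the original defect goes unexamined.

Your islets will arrive about a day old, still accompanied by acinar cells, whose RNase probably explains the poor RNA typical of that age. IQ may miss this because broken ribosomal RNA still holds its dye, but that explanation hasn't been tested. You could waste the extracts trying new master mixes, or favor whichever temperature gives worse RNA because its hypoxia signal looks lower.

Make a TapeStation run your next step, and preferably add it before the first reverse transcription. The evidence is modest, but an acceptable IQ can accompany badly degraded RNA that amplifies poorly, so it can't vouch for these samples until checked against electrophoresis. Treat day 0 and day 1 RNA as degraded by default, with integrity numbers of about 2 to 3.

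You want both shipping groups at similar values, ideally 7 or better, and should exclude those below 5. If most fail, culture the islets until about day 3 before shipping, and test integrity again on arrival. If immediate shipment is the whole point, use short amplicons, report integrity for each group, and present the results as exploratory.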